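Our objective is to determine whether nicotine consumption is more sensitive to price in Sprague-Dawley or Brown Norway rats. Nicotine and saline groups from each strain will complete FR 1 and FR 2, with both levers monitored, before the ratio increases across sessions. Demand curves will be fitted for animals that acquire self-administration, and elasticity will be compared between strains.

Keep rats with substantial intake in the experiment through escalation, even if they press both levers equally at FR 2. Otherwise, the curves describe only early discriminators, and unequal losses could distort the elasticity comparison. Define substantial as exceeding the upper 95% confidence limit for mean infusions in same-strain saline controls over matching sessions. Fit these rats as late acquirers if active presses reach double inactive presses across three escalation sessions, however far intake falls. This approach has had little validation, so also estimate elasticity from early acquirers alone.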